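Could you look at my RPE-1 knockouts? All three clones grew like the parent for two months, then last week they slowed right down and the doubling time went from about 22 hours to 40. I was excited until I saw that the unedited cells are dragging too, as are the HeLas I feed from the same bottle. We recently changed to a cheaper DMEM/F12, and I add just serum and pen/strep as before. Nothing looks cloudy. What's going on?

My best bet is that the new DMEM/F12 has no glutamine. It's sold both ways, and serum supplies only enough for sluggish growth. With the parent and HeLas affected too, this isn't a knockout phenotype.

In order of likelihood, I'd check these:

1. Glutamine is missing or degraded. Look for L-glutamine, GlutaMAX or alanyl-glutamine on the label. If it's absent or the bottle is old, add 2 to 2.5 mM.
2. The buffering differs or the medium was badly stored. Compare bicarbonate and HEPES with the old recipe, and replace the medium if it doesn't settle around pH 7.2 to 7.4 in the incubator.
3. The cultures have mycoplasma, which doesn't cause cloudiness. Test spent medium by PCR, and thaw clean stocks if positive.
4. The serum or incubator has changed. Try the previous serum lot, and check temperature and CO2 independently.

To tell these apart, seed parental cells in the old medium, the new medium, and the new medium plus glutamine, all with the same serum, and count after three days. Rescue by glutamine settles it. Recovery only in the old medium implicates something else in the new one, while no recovery points to the last two causes.

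Give the cells two passages to recover, and repeat any measurements from last week.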